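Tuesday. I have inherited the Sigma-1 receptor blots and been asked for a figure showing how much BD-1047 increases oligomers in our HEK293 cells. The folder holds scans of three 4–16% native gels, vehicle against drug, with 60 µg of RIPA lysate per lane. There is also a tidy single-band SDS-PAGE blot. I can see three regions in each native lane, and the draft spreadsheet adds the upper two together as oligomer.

Filling in that spreadsheet would probably exaggerate baseline oligomers and understate the drug effect. The top region in a lane this full may have nothing to do with the receptor. Suppose receptor signal totals 100 units, with oligomers going from 5 to 60, and background adds another 100. I would report 52.5% rising to 80%, turning a twelvefold increase into about 1.5-fold. The tidy SDS-PAGE blot cannot reassure me, because native samples offer the antibody different epitopes and complexes.

What I need most is knockout lysate next to our parental cells on the same native gel. Any region that stays is out of the analysis. I expect the top to stay and the other two to go.

I will run that pair at 25 and 60 µg. Less protein should quieten the top, but real receptor would dim too, so I won't take that as proof. I can keep 60 µg for the weak vehicle oligomers provided the regions don't merge.

I also want fresh cells given 2 µM BD-1047 for three hours before lysis. The bottom should lose signal as the middle gains it. If everything fits, my labels become non-specific, oligomers and protomers, from top down. Until then they are provisional, and even afterwards I cannot exclude dimers from the bottom.

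The new spreadsheet columns will be O/(O+P) and P/(O+P), with O the middle and P the bottom of the same lane. I won't scale to the SDS-PAGE signal, as reactivity seems to depend on format.

If they ask for an agonist next, testing it alone may show little, since RIPA leaves mostly protomer. I would titrate it against a low, still effective BD-1047 dose, compare with BD-1047 alone, include PRE-084 and seek functional confirmation.

My legend must say that these fractions describe extracted receptor, without implying stoichiometry or live-cell proportions. Support for this band pattern is limited, and large assemblies can be real in milder buffers, so any new conditions mean another knockout lane.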